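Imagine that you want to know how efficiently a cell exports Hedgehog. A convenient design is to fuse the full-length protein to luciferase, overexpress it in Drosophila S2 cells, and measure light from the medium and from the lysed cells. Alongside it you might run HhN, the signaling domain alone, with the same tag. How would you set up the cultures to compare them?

Add cholesterol to the medium, leave it in for the whole period of expression, and give every construct the same amount. A 250× concentrate at four microliters per milliliter will do.

To see why, remember that cholesterol is a reactant here. Full-length Hedgehog cuts itself in two, and cholesterol ends up attached to the signaling half as its membrane anchor. When you drive expression hard in ordinary medium, the cells make more precursor than their cholesterol supply lets them process. Provide the concentrate, and you get more cleavage and more secretion. The first probably accounts for the second, since we detect only processed fusion in the medium.

Now think about HhN. It skips that reaction, and its secretion does not go up when you supplement. So the bottle you take from the refrigerator changes one side of your comparison. Use the ordinary bottle, and you may blame the anchor for holding back protein that never received an anchor at all.

When you design this experiment, then, prepare a single batch of supplemented medium and feed every culture from it.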